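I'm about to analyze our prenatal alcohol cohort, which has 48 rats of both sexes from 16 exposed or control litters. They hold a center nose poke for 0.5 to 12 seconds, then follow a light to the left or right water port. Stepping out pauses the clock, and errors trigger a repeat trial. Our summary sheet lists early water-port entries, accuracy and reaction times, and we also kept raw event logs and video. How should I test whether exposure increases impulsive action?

Score the responses your rats start and then cancel as a main outcome, alongside early water-port entries. Canceled responses take less effort and are roughly two to seven times as frequent, so your summary sheet could understate an impairment.

1. Find every pre-light withdrawal in the raw logs. A quick return without a water-port visit is a premature initiation. A water-port entry before the light is a false alarm. Do not dismiss initiations as fidgeting.

2. With group labels hidden, inspect withdrawal durations and set cutoffs for sensor flicker and prolonged disengagement. Use the video to confirm that real, brief withdrawals survive.

3. Drop the repeat trials that follow errors. Divide each rat's two counts by its remaining trials, allowing several events per trial.

4. Fix a boundary between short and long holds before comparing groups. Four seconds is reasonable for your range. Plot both rates against scheduled hold time and analyze the categories separately, since easy trials can swamp a difference at long holds.

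5. Test exposure, hold length and their interaction, accounting for sex, litter and repeated measures. Check whether a few extreme rats drive the result. Compare completed trials and mean reaction times for signs of learning, motivational or motor differences.

6. Report both outcomes. Similar false alarm rates alone mean only that completed premature responses did not detectably differ.

Assess attention lapses separately, as errors may be too rare to help. For each rat and hold category, calculate reaction-time skewness as n × Σ(x − mean)³ / [(n − 1)(n − 2)s³], where x is a reaction time, n is the trial count and s is the sample standard deviation. Make sure high values reflect more than one trial.

Support for initiations comes from unpenalized, cumulative holds like yours, but they may not always be more sensitive. Hyperactivity could also contribute, so measure activity independently if that distinction matters.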